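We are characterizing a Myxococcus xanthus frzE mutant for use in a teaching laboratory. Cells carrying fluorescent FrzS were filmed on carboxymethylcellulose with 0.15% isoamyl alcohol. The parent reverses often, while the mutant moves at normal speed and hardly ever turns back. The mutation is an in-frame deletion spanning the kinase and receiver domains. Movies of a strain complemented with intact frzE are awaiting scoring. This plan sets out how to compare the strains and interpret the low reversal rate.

Compare the strains at the existing dose and interpret the defect as loss of Frz signaling. Divide reversals confirmed by a FrzS pole switch by tracked time, summarize across independent cultures, and check that complementation restores the parental rate.

Rare reversals can indicate excess signal when a working kinase loses its inhibitory receiver domain and is strongly stimulated. This deletion also removes the kinase, so there is no FrzE activity to become excessive. A search for a dose crossover or for rescue by weakening the pathway is therefore unnecessary.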